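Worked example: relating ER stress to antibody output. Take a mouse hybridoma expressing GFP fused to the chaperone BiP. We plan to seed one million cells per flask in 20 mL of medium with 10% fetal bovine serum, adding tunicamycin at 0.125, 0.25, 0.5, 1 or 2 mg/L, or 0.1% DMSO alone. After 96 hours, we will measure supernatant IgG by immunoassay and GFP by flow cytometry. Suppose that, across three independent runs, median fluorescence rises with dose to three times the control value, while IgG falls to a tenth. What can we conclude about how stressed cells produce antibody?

I'll start with what the immunoassay sees, which is all the IgG accumulated over four days. That is secretion per cell multiplied by the number of viable cells, summed over time. The GFP measurement is per cell, so the two readouts have different denominators.

What would I see if stress left each living cell's secretion unchanged? The flasks start at 50,000 cells per mL. With a doubling time of roughly 20 hours, controls could expand nearly thirtyfold, averaging about eight times the seeded number over the run. Tunicamycin blocks N-glycosylation, and the resulting stress arrests growth and, when prolonged, kills cells. A culture that merely stopped dividing would therefore yield about an eighth of the control IgG. Add a little death, which is likely after 96 hours at the upper doses, and I get a tenth with no secretion defect at all. Repeating the run would reproduce that effect faithfully.

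I also wonder about the fluorescence. BiP induction is expected with tunicamycin, so the rise probably does reflect ER stress. However, arrested cells can enlarge and stop diluting GFP through division, and dying cells can be more autofluorescent. I would want a live-cell gate, a size comparison and treated cells lacking GFP before taking threefold as the size of the induction.

I can conclude that tunicamycin raises the reporter signal and lowers antibody yield per flask, but I can't conclude that stressed cells each produce less antibody, because lost growth and survival could explain the whole decline. To find out, I would count viable cells over time and divide the IgG increase by the integrated viable cell number, giving picograms per cell per day. Alternatively, I would treat for a shorter period, wash, reseed equal viable numbers and measure secretion over a few hours alongside GFP.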